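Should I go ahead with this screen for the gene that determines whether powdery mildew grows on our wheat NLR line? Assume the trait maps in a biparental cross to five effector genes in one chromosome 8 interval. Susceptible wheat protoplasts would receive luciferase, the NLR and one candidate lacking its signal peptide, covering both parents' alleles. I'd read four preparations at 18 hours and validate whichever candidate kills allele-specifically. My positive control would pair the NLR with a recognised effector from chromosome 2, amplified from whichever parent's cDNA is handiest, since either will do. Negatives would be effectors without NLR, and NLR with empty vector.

A protoplast in the positive control takes up the NLR and the chromosome 2 effector, makes both proteins and dies, leaving little luciferase at 18 hours. That effector can come from either parent's cDNA. If either really will do, then both parents express a version that this NLR recognises, including the parent that grows on the NLR line.

How does that parent get away with it? Its spore germinates, penetrates a wheat cell and presumably delivers the recognised effector, which ought to trigger defence. Yet the fungus grows, and the difference between the parents maps to chromosome 8. The most economical explanation is that something in that interval suppresses recognition or the response to it. A second recognised effector there would not, alone, explain why the first fails to stop the virulent parent.

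Now consider a protoplast in the proposed screen. It receives the NLR and the true chromosome 8 gene, but no chromosome 2 effector. If that gene encodes a suppressor, there is nothing to suppress, and the cell glows with either allele. The positive control dies, the negatives live, and all four preparations agree on an empty result even though the right gene was tested.

Could the mechanics be at fault instead? Removing signal peptides appropriately keeps the candidates inside the cell, the positive control shows whether 18 hours is enough, and effectors without NLR reveal general effects on viability or luciferase. None of these supplies the missing trigger. Suppression remains an inference, since the interval might instead affect the trigger's abundance or delivery, but it can be tested with the same constructs.

Change the screen so that each candidate allele is delivered with luciferase, the NLR and the chromosome 2 effector, and look for restored luminescence relative to empty vector in the candidate's place. Use a trigger dose giving clear but submaximal killing, so that it does not overwhelm suppression. Keep your original pairings alongside to catch direct recognition, and prioritise for validation the candidate whose virulent-parent allele rescues the cells.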